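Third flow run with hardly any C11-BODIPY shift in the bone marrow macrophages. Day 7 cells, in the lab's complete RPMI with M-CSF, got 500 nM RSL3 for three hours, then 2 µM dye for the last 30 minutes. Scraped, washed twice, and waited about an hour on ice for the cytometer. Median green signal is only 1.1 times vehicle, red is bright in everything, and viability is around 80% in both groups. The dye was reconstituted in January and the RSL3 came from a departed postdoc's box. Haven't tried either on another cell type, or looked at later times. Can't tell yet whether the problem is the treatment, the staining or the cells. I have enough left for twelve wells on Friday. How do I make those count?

My best bet is too little treatment. Bone marrow macrophages are fairly resistant to RSL3 and often need several micromolar. The inherited stock is my next suspect, then the dye. Bright red shows that it loads, but not that it responds.

Get fresh (1S,3R)-RSL3 if you can, and use five hours of treatment on Friday. Run duplicates of vehicle, fresh RSL3 at 5 µM, old RSL3 at 5 µM, and fresh RSL3 at 5 µM plus 2 µM ferrostatin-1. Give two more wells cumene hydroperoxide for the last two hours, one at 100 and one at 200 µM. Use the remaining two for fresh RSL3 at 500 nM and an unstained control, since macrophage autofluorescence can bury a small shift. Match DMSO throughout.

Check your complete RPMI for 2-mercaptoethanol, an antioxidant thiol that can blunt RSL3, though not in every cell type. If it's there, rinse and treat without it. To see whether it matters in your macrophages, swap the 100 µM cumene well for a second 500 nM well in your usual medium.

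Stain as before, but book the cytometer so you can read immediately. Your 80% vehicle viability probably reflects scraping, so lift with cold PBS and 5 mM EDTA for 10 to 15 minutes, ideally from non-treated plastic. Keep the floating cells, gate on DAPI-negative singlets, and compare green to red ratios. Look at the wells hourly and stain early, alongside vehicle, if cells start ballooning.

A shift at 5 µM that ferrostatin blocks means the assay works. If both stocks produce it, you were probably underdosing, and if only the fresh one does, discard the old. A shift at 500 nM only without 2-mercaptoethanol points to the medium. If even cumene does nothing, replace the dye and check the green detector settings. If only cumene works, the cells are probably resistant, so next try 1 to 10 µM RSL3 over 6 to 24 hours, then lower serum or overnight loading with about 100 µM ferric ammonium citrate.

If you can borrow HT-1080 cells before Friday, try your existing RSL3 and dye on them at 500 nM for two hours. A clear shift would clear both reagents without costing any macrophages, and free the old-stock wells for an overnight treatment and its vehicle.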